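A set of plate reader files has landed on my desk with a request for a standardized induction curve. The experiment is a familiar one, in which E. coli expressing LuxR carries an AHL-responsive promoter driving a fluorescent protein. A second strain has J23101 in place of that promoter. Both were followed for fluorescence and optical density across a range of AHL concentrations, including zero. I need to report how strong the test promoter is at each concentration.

Data like these come from careful people changing one thing at a time: they swap the promoter, keep LuxR, and pipette the same inducer into both strains. Keeping LuxR is useful because it matches the expression burden. Adding AHL as well is the trouble, since the pair can repress J23101 while the cells grow happily. Dividing dose by dose would credit the reference's loss to the test promoter, slightly at low doses and perhaps four or five times over around 20 μM.

I will therefore take my only denominator from the zero-AHL reference. For each culture, I need the exponential-phase mean of S = (dF/dt)/OD, using background-corrected fluorescence and density. Relative Promoter Units are then S(test at a dose)/S(reference at zero), and my legend will say so.

The remaining reference wells give me the fractional loss, 1 − S(with AHL)/S(without AHL). I cannot borrow that figure, as the effect has not been widely confirmed. If I see a decline, I will request LuxR-free J23101 and LuxR-containing PlacIQ controls. Both should stay level if the repression is specific.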